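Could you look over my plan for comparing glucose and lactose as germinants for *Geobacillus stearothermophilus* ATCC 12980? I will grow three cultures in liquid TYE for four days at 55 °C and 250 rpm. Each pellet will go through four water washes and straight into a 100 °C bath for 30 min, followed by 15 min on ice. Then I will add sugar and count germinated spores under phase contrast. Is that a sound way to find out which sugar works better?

Yes, your plan is sound. Heat activation causes trouble in this strain when the spores have first been purified with ethanol. Ethanol is an activator in its own right, and following it with heat essentially abolishes germination in glucose or lactose. Your pellets meet only water between the culture and the bath, so heating is their one activation, and water-washed spores respond to sugar after it. Your sporulation time and temperature are suitable too.

Collect each culture at 3345 × g for 20 min at 4 °C, then wash, heat and chill as you describe. Suspend the spores at an OD600 of 0.4–0.6 in 25 mM HEPES, pH 7.4, giving one portion of each preparation 100 mM glucose and another 100 mM lactose. Incubate them for 4 h at 55 °C.

Examine 100–150 spores per portion and count both dark and grey ones as germinated. Go ahead with the full 30 min at 100 °C, and compare the two sugars by their germinated fractions across your three preparations.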